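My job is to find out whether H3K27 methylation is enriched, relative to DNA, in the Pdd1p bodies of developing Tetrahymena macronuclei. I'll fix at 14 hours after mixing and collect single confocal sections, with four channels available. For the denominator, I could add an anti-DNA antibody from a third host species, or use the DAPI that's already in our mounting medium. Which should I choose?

I'm going to divide by a reference signal in two different environments, so the reference has to track its target about equally in both. Wherever a denominator under-reports, the quotient rises, and the rise gets credited to the numerator.

My denominator is DNA, and these particular bodies are faint with DAPI. They are intense with an anti-DNA antibody, however, and in situ hybridization puts germline-limited sequences inside them, so they are probably DNA-rich. Dividing by DAPI would then inflate methylation per unit DNA. Even a mark spread evenly over all chromatin could appear specifically enriched. There's no established correction factor, and with the cause unknown I can't count on propidium iodide to do better.

So I'll spend the extra channel on the antibody, choosing one that binds double-stranded DNA regardless of sequence. I'll adjust its concentration and the permeabilization until the contrast stops changing, and watch for rim-only staining, which may mean poor penetration. One slide gets DNase, and another gets no anti-DNA antibody, to expose any signal borrowed from the other two stains. Regions will come from Pdd1p alone. Because antibody binding also depends on accessibility, I'll call the result a relative staining ratio, and back it with hybridization for a repeated eliminated element on a parallel slide.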